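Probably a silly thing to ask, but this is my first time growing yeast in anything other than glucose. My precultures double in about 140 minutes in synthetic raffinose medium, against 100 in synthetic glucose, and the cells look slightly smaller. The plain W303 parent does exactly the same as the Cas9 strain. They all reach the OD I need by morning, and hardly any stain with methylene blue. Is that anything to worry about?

No, that's normal. A doubling time of 140 minutes in synthetic raffinose against 100 in glucose is about what you'd expect for W303. Raffinose has to be broken down outside the cell by invertase, so sugar arrives more slowly, and yeast on poorer carbon sources divide at a smaller size. The matching parent and the low methylene blue staining both say your Cas9 strain is healthy.

Carry on as you are. If galactose induction is next, aim to have the cultures at about OD 0.3 to 0.6 and add galactose straight in to 2%, with no wash needed. Use filter sterilised sugar stocks, since autoclaving can break some of the sugar down and make induction less consistent.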